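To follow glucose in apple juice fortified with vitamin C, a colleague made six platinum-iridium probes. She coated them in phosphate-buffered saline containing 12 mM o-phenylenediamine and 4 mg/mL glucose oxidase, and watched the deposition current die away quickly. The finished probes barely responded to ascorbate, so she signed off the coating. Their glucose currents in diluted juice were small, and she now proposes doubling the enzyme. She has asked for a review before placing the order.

Small glucose currents behind a good barrier can arise when the polymer seals the metal but captures little active enzyme. Sealing needs only a few millimolar monomer, whereas good loading may need far more. At 12 mM, sensitivity could be tens of times below what is achievable. Doubling the enzyme is a poor first move, because the enzyme-to-monomer ratio does not predict loading. Her sign-off could not have caught this, and fast current decay does not even predict blocking.

The main correction is to use 300 mM monomer. She can lower the enzyme to 1 mg/mL, which should be ample at that concentration. She should measure bare ascorbate currents on several new wires and coat them at +0.7 V versus saturated calomel for 15 minutes. A further set made in distilled water without electrolyte is worth trying. Those will take minutes to seal but may suffer less interference.

Next, she should calibrate old and new recipes with glucose toward saturation and fit current density to J = Jmax/(1 + KM/[glucose]). Jmax/KM approximates sensitivity. A depressed Jmax suggests missing enzyme activity, while a raised KM suggests restricted access. Each probe's glucose slope should then be divided by its hydrogen peroxide slope. About 2% is healthy, and a much smaller value with a normal peroxide response implicates the enzyme.

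Ascorbate permeability, the coated current over the bare current at 1 mM, should be around 0.1–0.3%. Lower concentrations need testing too, since rankings can reverse. She should adopt the recipe with the smallest ascorbate current relative to glucose current at the levels in her diluted juice.

The evidence is mixed across laboratories, and the trend may reverse in flow injection, so she must verify it in her own format. Any later monomer dilution should proceed stepwise against 300 mM controls.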